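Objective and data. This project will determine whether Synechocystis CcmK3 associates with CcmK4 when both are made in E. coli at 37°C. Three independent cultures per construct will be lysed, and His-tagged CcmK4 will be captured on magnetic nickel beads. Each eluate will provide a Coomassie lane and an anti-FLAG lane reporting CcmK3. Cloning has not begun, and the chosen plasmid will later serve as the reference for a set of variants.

The primary analysis will use N-terminally His-tagged CcmK4 with C-terminally FLAG-tagged CcmK3. Conventional C-terminal tagging of both would understate association, because CcmK4 then appears proteolysed and same-end tags weaken the signal. Partner bands will be judged against co-expressed His-tagged and FLAG-tagged CcmK4, and eluates lacking bait will be scored as uninformative. Since support for this layout is qualitative, we will confirm intact bait and a clear partner band before making variants. Any additional pair will first be co-expressed in all four tag-position combinations beside its own homo-oligomer control, retaining the design with abundant, intact bait and the strongest signal.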